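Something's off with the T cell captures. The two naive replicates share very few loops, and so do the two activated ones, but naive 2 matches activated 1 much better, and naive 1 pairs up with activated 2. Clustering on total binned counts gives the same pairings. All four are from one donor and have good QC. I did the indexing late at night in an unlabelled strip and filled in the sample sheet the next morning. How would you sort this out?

You've very probably swapped two labels, either naive 2 with activated 2, or naive 1 with activated 1. Low loop overlap alone is common, but getting the same wrong pairs from binned counts points to sample identity. The clustering can't tell you which pair is naive, and with one donor, genotypes won't help either.

I'd work through it in this order:

- Check the sample sheet against any physical record, such as used index wells, tube positions or library concentrations. Consider whether you loaded the strip in one order and wrote it down in another, or turned it around.

- Identify each pair from its biology. Compare normalised contact profiles at activation genes such as IL2RA, IRF4 and BATF, and naive-associated genes such as LEF1, TCF7 and KLF2. Better still, score all four against published naive and activated T cell promoter capture data, such as Javierre and colleagues' 2016 CD4 dataset. Use many loci and choose them before looking.

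- Rule out a batch effect. If the unexpected pairs match your fixation days or capture pools, and neither looks clearly activated, processing may be driving the clustering. In that case, keep the labels provisional and include batch in the model.

- Look for mixing. A clean swap gives two clearly naive and two clearly activated libraries, whereas an intermediate one suggests carryover and should be remade.

If the markers split cleanly along the clusters, correct the sheet, keep the original and the FASTQs untouched, record the evidence, and rerun anything that merged replicates. Mention the correction in your methods, and don't present the loci you used for assignment as independent findings.

If it stays ambiguous, or the result is central to a paper, re-index leftover material from labelled tubes that predate the strip. One known sample per condition, captured and sequenced shallowly, should anchor both pairs. Next time, mark one end of the strip and photograph it beside the completed sheet before pipetting.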